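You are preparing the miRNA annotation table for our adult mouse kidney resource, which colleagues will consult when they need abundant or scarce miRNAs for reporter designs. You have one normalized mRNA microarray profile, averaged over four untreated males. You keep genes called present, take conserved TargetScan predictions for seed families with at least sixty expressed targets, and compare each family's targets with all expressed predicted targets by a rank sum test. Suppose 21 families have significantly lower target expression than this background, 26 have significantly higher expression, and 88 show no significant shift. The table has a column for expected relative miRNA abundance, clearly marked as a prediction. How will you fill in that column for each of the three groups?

The data are one averaged kidney mRNA profile, with no miRNA measurement and no perturbation. The test compares different genes with each other, so it responds to whatever makes one set of transcripts more plentiful than another. That includes transcription, stability, UTR length and probe efficiency. Repression by a miRNA is usually modest, while baseline levels span orders of magnitude.

Having only four males limits generality but should not reverse anything, and sixty targets is enough to stabilize a rank test. Using predicted targets as background removes some UTR bias, though not differences between families. The present filter may discard the most strongly depleted targets, weakening real signals.

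For the 21 families with low targets, direct repression and the evolutionary avoidance of sites in highly expressed genes both point towards an abundant miRNA. Targets could instead be low because they belong to neural or developmental programmes, but the direction has a reasonable mechanism.

It is tempting to call the 26 families with high targets scarce. However, absence of a miRNA merely leaves its targets unrepressed, which should lift them only slightly above a mixed background. A clear upward shift more plausibly reflects strong transcription of those genes in kidney. Conserved sites also persist where miRNA and target meet, so an abundant miRNA that tunes or buffers active kidney genes could give precisely this signal. So could a miRNA that suppresses those genes in another tissue. The sign cannot separate these cases.

The 88 unshifted families probably include many scarce miRNAs, since most families are not abundant in any one tissue, but repression and coexpression can also cancel.

I will enter “predicted relatively abundant, low confidence” for the 21, and “abundance not predictable from these data” for both the 26 and the 88, recording the shift separately. Colleagues should confirm any reporter candidate by small RNA quantification. I am fairly sure that labelling the 26 scarce would mislead them.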